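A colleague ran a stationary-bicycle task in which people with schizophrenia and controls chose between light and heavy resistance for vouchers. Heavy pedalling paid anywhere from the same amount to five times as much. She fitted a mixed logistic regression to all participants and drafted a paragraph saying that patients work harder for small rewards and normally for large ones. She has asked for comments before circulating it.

The draft's conclusion needs one check first: how many riders chose heavy resistance every time? If a fraction p does so and the others choose it at rate f, the group mean is p + (1 − p)f. For illustration, with f = 0.2 in both groups, p values of 0.3 and 0.1 give means of 0.44 and 0.28. The same uplift can cancel a deficit at large rewards. Her model assumes normally distributed individual differences and may handle this cluster poorly.

She should plot each rider's choices by reward, flag always-heavy and always-light riders separately, and compare group frequencies using Fisher's exact test. The patient excess does not turn up in every lab, so her own counts must settle it.

Next, she should refit the identical model without those riders and show both sets of contrasts, with confidence intervals, at each reward and for highest minus lowest. The refit should be labelled as post hoc and as selecting on the outcome. If the fits disagree, she should report both the prevalence of inflexibility and the behavior of flexible riders. She should not call constant heavy pedalling high motivation, since its cause is unknown.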